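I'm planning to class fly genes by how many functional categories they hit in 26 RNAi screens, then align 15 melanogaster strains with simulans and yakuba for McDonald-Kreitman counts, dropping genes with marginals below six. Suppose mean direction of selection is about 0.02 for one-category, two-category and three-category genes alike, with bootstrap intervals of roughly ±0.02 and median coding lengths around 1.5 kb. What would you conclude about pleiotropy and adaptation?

The first question is whether the counts are adequate. A 1.5 kb gene has roughly 375 synonymous sites. Typical diversity in 15 melanogaster strains would give roughly 10–20 synonymous polymorphisms and a few replacements, against tens of fixed differences. Synonymous divergence from simulans, around 10%, is far from saturation, and yakuba can reasonably polarise changes. The marginal cutoff will preferentially remove short or highly conserved genes, but similar median lengths make a large length-driven bias between classes unlikely.

Weakly deleterious polymorphisms also lower direction of selection, so a mean near zero does not imply that adaptation is absent. They could conceal a class difference only by offsetting it closely across all three classes, which nothing here suggests.

Resolution is the more useful limit. Intervals of ±0.02 give roughly ±0.03 for a difference between classes. If replacements make up about 30% of changes, that corresponds to roughly 15 percentage points in the estimated adaptive fraction.

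The supported conclusion is that pleiotropy, as measured by these screens, has no detectable association with direction of selection among the retained genes. Differences much larger than 0.03 are disfavoured, while modest ones remain possible. There is no evidence here that affecting more functional categories either hinders or promotes adaptive protein evolution.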